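Anything that separates by one property will deliver unlike things together if they share it. People selecting self-cleaving DNA cut the shortened product from a gel. With salt carried over, intact guanine-rich strands fold compactly and run to the same place, so the experimenter can spend round after round collecting molecules that never cleave.

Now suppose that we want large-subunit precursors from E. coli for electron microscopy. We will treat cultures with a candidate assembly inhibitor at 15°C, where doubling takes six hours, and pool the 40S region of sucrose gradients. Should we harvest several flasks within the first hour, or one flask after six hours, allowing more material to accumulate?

Pooling a fraction, like cutting a band, collects by mobility and admits whatever keeps pace. Our precursor corresponds to the cleaved DNA, and the folded strand has a counterpart too. On limited evidence, six cold hours in vancomycin, which targets the cell wall, can give a 40S particle, possibly through lysis. If our compound does likewise, we could image debris and describe it as an intermediate.

Take the early harvest, because a late 40S peak requires no ribosomal target. Run vancomycin in parallel and inspect its profile too. Before making grids, look for immature 23S rRNA and the assembly factor DeaD. Then label a pilot culture, wash out the drug, and chase with a 1000-fold excess of unlabeled uridine. Productive precursors should mature within about three hours.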